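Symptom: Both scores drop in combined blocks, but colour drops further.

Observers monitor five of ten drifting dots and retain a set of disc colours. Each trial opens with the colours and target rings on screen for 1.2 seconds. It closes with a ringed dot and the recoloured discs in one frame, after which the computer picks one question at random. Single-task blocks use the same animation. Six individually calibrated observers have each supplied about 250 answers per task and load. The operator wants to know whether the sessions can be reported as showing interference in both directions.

Assessment: A lopsided result deserves suspicion when colours are studied first and tracking runs within their retention period. That sequence can shift the burden onto memory and conceal a tracking deficit. Asking for two answers can also let the first disturb the second.

In these sessions, the tasks share their opening and closing frames, and only one unpredictable answer is collected. Neither problem applies. Keep the data and run the standard analysis.

Procedure:

1. Tabulate each observer's proportion correct in four cells: tracking alone, tracking combined, colour alone and colour combined.
2. Confirm that the baselines stayed below ceiling. Values around 75% are suitable, whereas near-perfect scores can mean that spare capacity is absorbing some of the load.
3. Fit a logistic regression to each observer's correct and incorrect answers, with task, load and their interaction as predictors.
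4. Calculate each task's cost as ln[s/(1−s)] − ln[d/(1−d)], where s is its accuracy alone and d is its accuracy in combined blocks. Obtain confidence intervals from the fit. For scale, a decline from 75% to 62% is about 0.6.
5. Use the interaction to judge whether the colour cost really exceeds the tracking cost. The two need not be equal for interference to be mutual.
6. Plot both costs for every observer and check that their directions match the group's. An average can conceal different strategies. Correct for multiple comparisons if making individual claims, bearing in mind that a modest real cost may miss significance in one person.

Resolution: If both costs are reliably positive and the observers broadly agree, report that each task impairs the other, giving both estimates. The larger colour loss is no reason to repeat the sessions. Leave open whether the competition occurs while taking in the display or while maintaining it, since these measurements cannot separate those stages.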